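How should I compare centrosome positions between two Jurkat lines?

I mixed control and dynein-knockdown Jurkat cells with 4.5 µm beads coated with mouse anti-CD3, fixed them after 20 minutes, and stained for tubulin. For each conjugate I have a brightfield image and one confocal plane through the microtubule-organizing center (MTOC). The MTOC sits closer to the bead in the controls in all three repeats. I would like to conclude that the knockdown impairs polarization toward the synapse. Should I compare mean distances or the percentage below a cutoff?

Repeat the comparison on a flat stimulatory surface before choosing a statistic. Jurkat cells can efficiently engulf anti-CD3 beads, and a bead in the cytoplasm can sit beside the MTOC without any surface synapse. Your knockdown could be changing uptake. Repeats would reproduce that bias, and your images can miss it.

1. Coat glass chambers with anti-mouse IgG at 25 µg/ml for one hour at 37°C.
2. Keep the cells on ice for 20 minutes with 1 µg/ml mouse anti-CD3.
3. Move them into the chambers for 15 minutes at 37°C, then fix with warm 4% paraformaldehyde.
4. Stain with phalloidin and rabbit anti-tubulin. An anti-mouse secondary would also detect your stimulating antibody.
5. Collect z-stacks of random fields at about 0.2 µm spacing, scoring every cell and at least 70 per condition.
6. Count a cell as polarized when both xz and yz views show the MTOC centered and at the glass.

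Include a non-activating adhesive surface, and derive any numerical cutoff from those cells. Also report MTOC height divided by cell height, since spreading alone brings the MTOC lower.

To salvage the bead experiment, locate the beads in z-stacks with a membrane or cortical actin marker. Alternatively, fix fresh samples and add fluorescent anti-mouse IgG before permeabilizing, so that enclosed beads stay unlabeled. Report the engulfed or deeply wrapped fraction in each line and score only surface contacts. If uptake is common, discarding those cells will not rescue the assay, because the remainder may be unrepresentative.

The evidence for Jurkat uptake is qualitative, and the resulting bias has not been measured, so beads remain usable if your own check shows that uptake is rare. Your cells may well be polarizing, but for now call the result MTOC–bead proximity and name engulfment as an alternative explanation.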